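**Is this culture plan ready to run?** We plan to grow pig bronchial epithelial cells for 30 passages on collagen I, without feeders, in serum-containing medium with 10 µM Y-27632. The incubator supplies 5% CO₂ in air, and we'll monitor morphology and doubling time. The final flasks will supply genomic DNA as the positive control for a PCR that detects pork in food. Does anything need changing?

**Best answer:** You are judging a long culture by its looks and growth. Those signs can flatter cells that must later do something harder than divide, because they never test the extra steps. Pig airway cells are a case of this: after about 30 passages in ambient oxygen they look healthy, yet almost always detach when differentiated at an air-liquid interface. That is why people who need an epithelium expand them at 2% O₂, then differentiate in air with Y-27632.

Your cells, however, end up in lysis buffer. They may well lose the ability to maintain an epithelium, but their DNA will still be pig DNA, which is all your PCR asks of them. Keep your usual incubator, passage as planned, and extract when the last flasks are full.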